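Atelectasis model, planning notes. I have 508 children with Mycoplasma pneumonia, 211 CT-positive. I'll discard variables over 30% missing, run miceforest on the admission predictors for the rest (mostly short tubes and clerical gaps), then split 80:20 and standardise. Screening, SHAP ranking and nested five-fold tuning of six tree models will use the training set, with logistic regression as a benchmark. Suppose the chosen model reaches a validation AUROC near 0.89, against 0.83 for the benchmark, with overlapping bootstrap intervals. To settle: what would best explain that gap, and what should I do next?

Your validation set will hold about 102 children, roughly 42 of them CT-positive. Each AUROC will therefore have a standard error of roughly 0.04, and their paired difference perhaps 0.03. A gap of 0.06 is suggestive, but a different split could shrink it considerably. Overlapping intervals don't settle this, because both models are scored on the same children and their errors are correlated.

Imputing before splitting does let validation predictors influence the filled-in training values. To explain the gap, though, this would have to convey substantial outcome information, and mainly to the trees. You are imputing from admission predictors without the CT result, the gaps are mostly incidental, and both models receive the same data. I would expect an effect well below 0.06. Screening and tuning stay within training, so they won't inflate validation performance, provided you also choose the winner there.

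The benchmark could also be too rigid. Trees capture thresholds, interactions and skewed laboratory values that a logistic model with linear terms handles poorly, which could plausibly be worth a few hundredths.

The best explanation is a modest real advantage from that flexibility, with sampling noise making its size uncertain. Next, calculate a paired bootstrap interval for the difference, and compare the models by repeated nested cross-validation, adding penalised logistic regression with splines. Move imputation inside the folds for that run, expecting little change. Check calibration, keep the simpler model if it closes the gap, and test your final choice in a later or external cohort.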